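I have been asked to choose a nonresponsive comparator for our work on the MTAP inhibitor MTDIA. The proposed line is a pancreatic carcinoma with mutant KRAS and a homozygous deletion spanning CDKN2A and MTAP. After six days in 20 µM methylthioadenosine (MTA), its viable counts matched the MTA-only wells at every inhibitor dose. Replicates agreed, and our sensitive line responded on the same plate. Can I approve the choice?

Six flat days would usually leave me undecided. Cells that express MTAP can look untouched that early, possibly because they make more enzyme, and still reach a nanomolar IC50 by day 12. Such cells need about 12 days with added MTA before serving as a comparator.

This line, however, has lost both copies of MTAP. It has no enzyme to inhibit or increase, so there is no delayed response through that target to wait for. I will approve it as an MTAP-deleted comparator and record the result as no response at six days with 20 µM MTA.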